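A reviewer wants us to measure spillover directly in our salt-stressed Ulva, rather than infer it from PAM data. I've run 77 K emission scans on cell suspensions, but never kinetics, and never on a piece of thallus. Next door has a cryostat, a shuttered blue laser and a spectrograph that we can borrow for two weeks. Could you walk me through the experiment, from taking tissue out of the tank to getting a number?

You'll freeze thallus with PSII open, then record spectra as the laser closes it. PSI has almost no variable fluorescence of its own at 77 K, so its rise alongside PSII reveals spillover. Spend the first three days practising on controls.

1. Set up front-face collection with a long-pass filter, covering 650 to 800 nm. Expand and attenuate the beam to an even 10 µmol photons m⁻² s⁻¹ or so, and get your neighbours' laser and nitrogen safety briefing.
2. Cut discs from at least six thalli per treatment, plus spares. Keep each in its own treatment water, since rinsing changes the stress.
3. Dark-adapt for 20 minutes, or match your PAM protocol. Darkness can shift state transitions, so keep the timing identical.
4. Under very dim green light, blot, mount a single flat layer and immediately freeze in liquid nitrogen. Drying itself alters energy transfer in Ulva. Transfer to the precooled cryostat in darkness.
5. Start acquiring, then open the shutter. Take spectra every 10 to 20 ms until the signal plateaus, dimming the laser if the first frames already rise steeply. Each disc works only once, so align and check for saturation on spares.
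6. Subtract dark frames. Take Fo from the first fully illuminated frame and Fm from the plateau, and plot Fv/Fm against wavelength, where Fv is Fm minus Fo. Integrate 685 to 695 nm for PSII and, for PSI, 10 nm around the far-red minimum of Fv/Fm, where PSII contributes least. This may lie a little beyond your PSI peak, which will be at a shorter wavelength than the 735 nm of leaves.
7. Check that PSI plotted against PSII is linear, then divide PSI Fv/Fm by PSII Fv/Fm. For example, 0.21/0.70 means that 30% of PSI emission at Fm originates from PSII excitation.

PSII's own tail inflates this number even at the minimum, so subtract it by spectral fitting or report apparent spillover, showing that the salt effect holds across several windows. If stress leaves too little variable fluorescence for a reliable ratio, you'll need picosecond fluorescence decays from a collaborator.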